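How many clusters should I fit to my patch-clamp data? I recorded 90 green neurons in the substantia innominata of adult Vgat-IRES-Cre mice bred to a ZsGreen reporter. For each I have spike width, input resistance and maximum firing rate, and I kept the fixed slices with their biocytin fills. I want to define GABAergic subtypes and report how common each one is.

Cells entered your dataset because Cre switched on ZsGreen at some point in their history, possibly during development. In this region, that cross can label most cholinergic neurons, so one of your apparent GABAergic subtypes could be cholinergic. Settle identity before choosing a cluster number.

Stain your saved slices for ChAT and biocytin, set ChAT-positive cells aside, and flag unrecovered cells as unidentified. Then compare cluster numbers by their stability when you resample mice. Labeling differs between labs, so let your staining show how much this affects you.

For subtype frequencies, collect a virally labeled cohort. Put about 30 nl of a Cre-dependent fluorophore AAV into adult Vgat-IRES-Cre mice and patch four weeks afterward. This labels very few cholinergic neurons. Check it with Vgat in situ hybridization and injected Cre-negative littermates.

If you add a cholinergic reference group, a ChAT-Cre cross is normally as specific as virus. With either, confirm that at least 95% of fluorescent cells in your recording area stain for ChAT.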